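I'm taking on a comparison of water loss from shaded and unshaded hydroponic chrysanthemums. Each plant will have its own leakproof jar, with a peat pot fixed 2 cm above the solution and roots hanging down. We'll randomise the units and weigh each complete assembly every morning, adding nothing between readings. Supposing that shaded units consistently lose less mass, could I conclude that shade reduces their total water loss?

There is a possible hidden transfer here, since wet strands lying together can pull liquid across an air space. Three bundled roots can keep suspended peat above 70% water by volume, and some of my pots may well get that wet. If I were reading the solution level, I could mistake water stored in peat for water lost.

But jar, peat and plant all sit on the balance together. Moving water among them changes nothing, and any that evaporates from wet peat properly belongs in the total. So the conclusion would hold. I'll weigh the assemblies as planned, count each gram as a millilitre, and compare the treatments.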